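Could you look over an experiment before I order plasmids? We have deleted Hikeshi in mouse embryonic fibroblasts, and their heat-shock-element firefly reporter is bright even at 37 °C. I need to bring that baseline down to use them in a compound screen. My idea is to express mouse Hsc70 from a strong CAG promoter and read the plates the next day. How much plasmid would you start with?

Change the construct before choosing a dose: give Hsc70 a classical nuclear localization signal. Importin-α/β can then deliver it to HSF1 without Hikeshi. A strong promoter alone will mostly fill the cytoplasm, where firefly luciferase, itself an Hsc70 client, resides. Since light roughly follows synthesis rate times active enzyme lifetime, your baseline could get brighter.

1. Titrate the nuclear version across about a tenfold range, alongside untargeted and export-tagged versions. Keep total DNA constant and image their localization.
2. At every dose, divide reporter light by light from parallel wells expressing the same firefly variant constitutively.
3. Restore Hikeshi in separate wells to see what a rescued baseline looks like.
4. Measure well-expressed targets such as Dnajb1 and Hsph1 by qPCR, checking their dependence on Hsf1 by knockdown.

Choose the lowest dose that lowers both light and transcripts enough for your screen. The brightening is known from only one human knockout cell type, and enzyme stabilization remains an untested explanation, so let your untargeted series show what happens in mouse cells.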